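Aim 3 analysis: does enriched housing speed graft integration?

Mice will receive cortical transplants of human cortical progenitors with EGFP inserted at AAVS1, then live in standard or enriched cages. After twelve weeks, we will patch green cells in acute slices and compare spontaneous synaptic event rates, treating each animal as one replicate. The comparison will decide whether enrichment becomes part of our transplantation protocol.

The housing effect will be estimated for EGFP-positive neurons only. In these grafts, some human neurons have little or no EGFP despite the knock-in, so patching by fluorescence misses them. This is known from histology without cell counts.

In both groups, we will identify graft neurons in fixed sections by STEM121 (human cytoplasm) and MAP2 (neurons) with the green channel hidden, then score native EGFP. Staining cannot supply the missing recordings. The protocol recommendation will therefore cite "change in synaptic input to EGFP-positive neurons," with each group's dim or negative fraction beside it.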